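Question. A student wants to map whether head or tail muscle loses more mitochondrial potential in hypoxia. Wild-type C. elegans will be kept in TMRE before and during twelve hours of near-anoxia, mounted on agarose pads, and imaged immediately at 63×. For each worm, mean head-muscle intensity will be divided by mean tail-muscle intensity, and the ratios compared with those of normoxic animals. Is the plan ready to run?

Model answer. The design relies on an internal ratio to cancel unwanted influences, but a ratio cancels only those that scale both measurements equally. If a treatment creates a second kind of labelled object, and more of it in one place, that place gains signal which division cannot remove. Untreated controls lack the objects and cannot correct for them.

In hypoxic worm muscle, including wild-type muscle, TMRE stains mitochondrial protein aggregates in addition to polarized mitochondria. The binding mechanism is unknown, and there is no basis for assuming that head and tail accumulate these puncta equally. Whichever end has the greater burden is expected to read too high, so the more heavily aggregated region might be declared the more resistant.

The plan is ready once puncta are excluded before the ratio is taken. At each end, acquire unsaturated stacks and subtract background from the matching region of unstained worms. Segment mitochondria in single slices without losing the dim ones. Detect puncta using settings tuned on blinded annotations and held constant across regions and groups, then erase them with about one optical resolution width to spare. Form the ratio from the medians of the remaining pixels, and compare it with same-day normoxic ratios. Check that FCCP collapses the retained signal at both ends, and report puncta per field and excluded area separately for head and tail.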